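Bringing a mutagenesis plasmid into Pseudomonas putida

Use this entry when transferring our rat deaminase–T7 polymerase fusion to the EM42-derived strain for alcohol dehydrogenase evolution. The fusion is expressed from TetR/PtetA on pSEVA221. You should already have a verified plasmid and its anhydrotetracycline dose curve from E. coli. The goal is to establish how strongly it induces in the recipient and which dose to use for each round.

1. Plan for about 1-fold induction. This cassette can lose essentially all repression in this strain, even on a low-copy replicon, so adding a higher baseline to the E. coli curve will mislead you.
2. Build a GFP version with nothing else altered. The warning comes from a single construct and lineage, while other Tet systems, some bearing the same name, remain inducible in P. putida.
3. Grow both hosts with zero and 0.5 µM anhydrotetracycline, and collect cytometry data at zero, one and two hours. E. coli confirms that the reporter and inducer work.
4. Run empty-vector cells alongside. Using uninduced cells as the blank could subtract away the expression you need to detect.
5. Compute (induced − empty)/(uninduced − empty) using medians. A result near one with overlapping bright peaks means always on. A dose series is worthwhile only when the peaks are distinct.
6. If it is always on, record transformation as the start of mutagenesis, because precultures will accumulate changes too. Continuous evolution can proceed, but timed rounds require a retuned or different regulator.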